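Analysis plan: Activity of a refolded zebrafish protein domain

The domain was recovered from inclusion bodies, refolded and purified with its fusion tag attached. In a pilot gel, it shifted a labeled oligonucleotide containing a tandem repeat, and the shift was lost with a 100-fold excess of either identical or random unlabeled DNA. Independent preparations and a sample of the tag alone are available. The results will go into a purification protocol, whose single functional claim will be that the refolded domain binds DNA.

Loss of a shift with both competitors causes trouble when it is used to call a protein nonspecific. Abundant competitor can make up for weak affinity, and the labeled strand may not be the best target. A conclusion about preference would therefore need direct affinities for both strands, the duplex and scrambled controls. This protocol claims only DNA binding, which holds whichever sequence the domain favors. We will use an ordinary gel shift.

1. Each preparation will be titrated against a fixed amount of the existing probe, with buffer, incubation time and running conditions held constant. Every gel will include a lane without protein to locate free probe.

2. The tag alone will be run at the highest molar concentration used for the fusion. This checks that the tag does not account for the shift.

3. We will subtract background and calculate the fraction shifted as bound signal divided by the sum of bound and free signal, using unsaturated images. Material retained in the wells will be recorded separately and will not count as evidence of binding, since refolded protein can aggregate.

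4. Both competitor lanes will be repeated at one protein concentration that gives a clear shift. Competition by unlabeled DNA shows that the interaction does not depend on the label.

5. A preparation will pass if it forms a complex that enters the gel, increases with protein concentration and is competed by unlabeled probe, while the tag alone gives no shift. We will report the outcome for every preparation, including any that fail.

If these criteria are met, the protocol will state that the refolded domain binds DNA in vitro. The figure legend will identify the probe and record what each competitor did at the dose used. No additional oligonucleotides or affinity measurements are required to support that statement.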